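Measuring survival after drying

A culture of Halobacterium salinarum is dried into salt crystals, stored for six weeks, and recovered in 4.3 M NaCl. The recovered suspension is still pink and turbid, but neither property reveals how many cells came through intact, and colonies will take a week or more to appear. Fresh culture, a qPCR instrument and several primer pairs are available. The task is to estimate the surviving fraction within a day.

Propidium monoazide (PMA) blocks amplification from damaged cells, but brine and apparently the S-layer hinder it, while simple dilution risks lysis. Resuspend cells in 2 M NaCl, 25 mM KCl and 15% sucrose, then add 5 mM EDTA for ten minutes to form intact spheroplasts. Give half 50 µM PMA. Keep both halves dark for ten minutes, illuminate on ice (470 nm, 40 minutes), and amplify about 580 bp. Strong suppression, ten cycles or more, requires both EDTA and the long target. The intact fraction is approximately 2^−d, where d is PMA's Ct delay minus that of live controls. Confirm that dried survivors tolerate spheroplasting.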